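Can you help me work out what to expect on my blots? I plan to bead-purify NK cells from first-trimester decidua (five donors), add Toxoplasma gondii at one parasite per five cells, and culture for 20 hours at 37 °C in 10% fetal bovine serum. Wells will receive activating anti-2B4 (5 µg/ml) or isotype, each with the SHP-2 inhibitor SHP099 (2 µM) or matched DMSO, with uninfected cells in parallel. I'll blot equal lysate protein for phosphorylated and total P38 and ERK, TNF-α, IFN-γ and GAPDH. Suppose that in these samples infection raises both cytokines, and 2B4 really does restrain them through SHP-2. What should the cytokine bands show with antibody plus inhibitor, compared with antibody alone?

When 2B4 is engaged, its phosphorylated cytoplasmic tail can recruit SHP-2, which dampens activating signals. SHP099 holds this phosphatase in its closed, inactive conformation. Under your assumption, the antibody applies a brake to cytokine production, and the inhibitor releases it downstream of the receptor.

Could SHP099 instead change the bands by killing cells? That would require substantial death within 20 hours, which is unlikely at 2 µM, a modest cellular dose of a selective inhibitor. Its usual effect on susceptible cells is to slow proliferation, and freshly isolated NK cells divide little over this period. Equal protein loading also compensates for small differences in cell recovery, while solvent and parasite exposure are shared by the wells you are comparing.

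**In infected cells, both TNF-α and IFN-γ bands should be stronger with antibody plus inhibitor than with antibody alone**, with GAPDH similar between lanes. Across the blot, expect faint cytokine bands in uninfected cells, strong bands after infection with isotype and DMSO, weaker bands with anti-2B4, and recovery towards the infected isotype level when SHP099 is added. Recovery may be partial, since 2 µM need not inhibit all the SHP-2.

Normalise to GAPDH and compare within each donor. The drop from isotype to anti-2B4 should be smaller in the SHP099 pair than in the DMSO pair.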